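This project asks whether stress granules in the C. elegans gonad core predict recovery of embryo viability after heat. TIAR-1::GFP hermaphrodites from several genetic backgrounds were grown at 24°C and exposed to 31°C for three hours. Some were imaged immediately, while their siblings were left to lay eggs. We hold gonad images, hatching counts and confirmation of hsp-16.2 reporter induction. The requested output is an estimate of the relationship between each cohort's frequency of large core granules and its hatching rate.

**Eligible data.** The estimate will use new cohorts raised at 20°C from hatching. Growth at 24°C nearly eliminates large core granules, so fitting the existing data would leave little meaningful variation in the predictor. Reporter induction and oocyte granules cannot validate those cohorts, because both survive warm rearing.

**Collection.** Fed mid-L4s will mature for 18–20 hours at a logged 20°C. Sealed, seeded plates will then spend three hours in a 31°C bath, with controls remaining at 20°C. Imaging will follow immediately.

**Scoring.** Core granules will be rated large, small or absent against thresholds fixed from stressed and unstressed 20°C pilots. Perinuclear P granules will be excluded and oocytes reported separately. A run passes if wild type shows large granules in about 85% or more of heated animals and at most about 5% of controls.

**Inference.** Hatching will be modelled against granule frequency, with cohort as the unit. The 24°C data will be presented separately, also allowing a rough check on the rearing effect, for which evidence is limited. Absent granules will not be equated with lost protection, since warm-reared worms can recover embryo viability about equally well.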